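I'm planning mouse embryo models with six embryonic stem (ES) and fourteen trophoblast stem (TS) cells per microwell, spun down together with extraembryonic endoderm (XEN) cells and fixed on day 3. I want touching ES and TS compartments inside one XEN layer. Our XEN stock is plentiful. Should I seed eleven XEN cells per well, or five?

Two of your ingredients need to attach to a third, whose amount is fixed. In that arrangement, adding more of the stronger binder takes places from the weaker. Something similar probably happens when DNA breaks are labelled for counting: an enzyme adds natural nucleotides faster than fluorescent ones, so a mix rich in the natural kind leaves some ends dark.

Your limited resource is the ES surface. Eleven XEN cells could give you handsome coats with the TS compartment stranded outside.

I'd take five. XEN binds ES more strongly than TS does, so the arrangement you want relies on XEN being too scarce to cover ES during the first day's sorting. At about five, TS can attach, and XEN spreads over both later. At about ten, XEN can seal off ES alone. Labs' results differ, so check with a small XEN titration, holding the others fixed. Stain all three lineages on days 1 and 3, and keep a dose that gives both ES–TS contact and a shared coat.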